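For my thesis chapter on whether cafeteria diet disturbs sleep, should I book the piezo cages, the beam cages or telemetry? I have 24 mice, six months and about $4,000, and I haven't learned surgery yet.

Book the piezo cages. They need no surgery, agree with EEG about 90 percent of the time for sleep versus wake in lean mice, and should let you record all 24. They also use breathing patterns, whereas beams rely on movement alone. Diet can change sleep without a matching change in activity, and beam scoring can miss the extra sleep of obese mice, even with a somewhat different immobility cutoff.

I'd run 12 on chow and 12 on cafeteria diet, recording at baseline and around weeks 4 and 12. Allow two or three days of acclimation and three or four days of recording each time, with both diets in every batch and identical single housing. Compare light-phase sleep, dark-phase sleep and bout length. That leaves about two months for delays and writing.

Get a quote first, because this is roughly 500 cage-days. If it's over about $6 per cage-day, drop week 4 to leave money for food and housing. Ask whether the piezo scoring is validated in obese mice, too. If not, have a colleague record simultaneous EEG in a few mice per diet, or state that limitation.

Telemetry is better if you need REM or delta power, which piezo can't reliably provide, but transmitters and training would probably exceed your budget and timeline. Beams are the fallback if piezo is unavailable, provided you report locomotor activity and say that it can't establish whether sleep differs.

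Replace the food at the same time daily, just before lights-off, and disturb the controls equally. Otherwise, you may just measure mice waking up for treats.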